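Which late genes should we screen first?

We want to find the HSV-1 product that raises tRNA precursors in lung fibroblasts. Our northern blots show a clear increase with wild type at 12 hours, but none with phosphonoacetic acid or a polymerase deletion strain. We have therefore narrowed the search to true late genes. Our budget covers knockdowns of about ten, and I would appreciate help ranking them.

Best answer: First check that the shortlist should be late genes. Both blocks also sharply reduce total viral RNA, which might itself explain the lost response.

Repeat the comparison with an ICP4 mutant, which transcribes immediate-early genes abundantly without replicating. Add spike-ins to equal total RNA before ribosomal depletion, and compare viral reads per million spike-in reads across all conditions. If precursors rise in two assays while genome qPCR stays flat, neither replication nor normal late expression is strictly required. Then prioritize transcripts that are higher in every inducing infection than in the polymerase deletion.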